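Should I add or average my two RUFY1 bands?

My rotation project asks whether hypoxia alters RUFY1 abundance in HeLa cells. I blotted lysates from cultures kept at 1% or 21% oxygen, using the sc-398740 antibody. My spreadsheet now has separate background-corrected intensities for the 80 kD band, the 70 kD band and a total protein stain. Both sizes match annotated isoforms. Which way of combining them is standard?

Do neither with this antibody. Silencing RUFY1 in HeLa leaves the 70 kD band from sc-398740 intact, which points to an unrelated protein at the short isoform's position. Folding that signal in can mask a real response to hypoxia.

Drop that column. Divide each 80 kD intensity by its lane's protein stain, then by the mean of those ratios at 21% oxygen on the same blot. Present this as the long isoform, without claiming total RUFY1. Validation is sparse, so confirm with an siRNA lane that only your upper band fades.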